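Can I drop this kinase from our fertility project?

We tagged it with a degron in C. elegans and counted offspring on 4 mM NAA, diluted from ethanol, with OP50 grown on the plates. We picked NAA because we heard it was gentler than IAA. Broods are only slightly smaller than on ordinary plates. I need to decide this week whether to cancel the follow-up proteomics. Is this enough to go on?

Best answer: Not yet. First count broods on both IAA and water-dissolved K-NAA (NAA's potassium salt), adding untagged mothers and solvent-matched plates. Those auxins sometimes disagree on phenotype, and neither always performs best, so a marginal result cannot justify canceling.

Your small decrease might even be dietary. Around 4 mM, expect ethanol-dissolved NAA, like IAA, to grow poorer lawns than K-NAA. The shared active ion does not make salt and acid preparations equivalent. That observation is only qualitative and lightly supported, so seed your plates identically and look.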